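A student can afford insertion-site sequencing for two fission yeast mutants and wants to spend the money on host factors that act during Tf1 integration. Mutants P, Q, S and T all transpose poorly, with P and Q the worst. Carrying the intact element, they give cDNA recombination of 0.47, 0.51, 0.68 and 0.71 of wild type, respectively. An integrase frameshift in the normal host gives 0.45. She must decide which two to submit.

**1. Most people would pass all four against the frameshift, then pick P and Q for their severity. Why could that waste the budget?**

Integrase protein supports recombination independently of catalysis, and the frameshift lacks that support. A pure integration block should therefore score well above it. P and Q may transpose poorly because less cDNA reaches the nucleus.

**2. How should she choose?**

She should assay several stable, integration-dead active-site mutants in parallel liquid cultures, counting recombinants per viable cell. Their mean relative to wild type is B, and her cutoff belongs slightly below it. If B is near the expected two-thirds, dividing by it leaves P and Q roughly a quarter to a third short, while S and T reach the full signal. She should provisionally choose S and T.

**3. What should she confirm before paying?**

She should measure Gag and integrase, dropping any strain with a twofold or greater reduction, because passing strains can still have low protein. She should also blot for mature cDNA. Success identifies late-step candidates without proving direct involvement in integration.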